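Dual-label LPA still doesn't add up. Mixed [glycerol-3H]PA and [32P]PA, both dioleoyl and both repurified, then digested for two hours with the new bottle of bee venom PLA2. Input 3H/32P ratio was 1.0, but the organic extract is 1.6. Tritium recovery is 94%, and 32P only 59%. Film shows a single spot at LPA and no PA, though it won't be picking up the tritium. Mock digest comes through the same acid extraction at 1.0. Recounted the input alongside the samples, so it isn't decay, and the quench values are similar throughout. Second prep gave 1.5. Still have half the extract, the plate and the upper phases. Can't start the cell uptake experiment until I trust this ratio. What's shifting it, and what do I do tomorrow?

Most likely the new PLA2 contains venom acid phosphatase, which is converting LPA to tritiated monoolein and free 32P phosphate. Monoolein stays in the organic phase, invisible on my film, and would account for about 37% of the tritium there. Poor LPA extraction would lose both labels equally.

Tomorrow I'll count the upper phases first, expecting about 40% of the input 32P with little tritium. Then I'll scrape and count the whole lane in bands, including the front. LPA near 1.0 plus a fast, tritium-only band would confirm loss of the phosphate. I'll also run a little extract beside monoolein and diolein in hexane/ether/acetic acid (50:50:1), since diolein would mean PA is being attacked too. If the LPA band itself reads 1.6, I'll check channel spillover with single-label standards.

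I can rescue the remaining extract by preparative TLC, locating LPA by film, eluting and repeating the acid extraction. If it counts near 1.0 and both labels run together on a second plate, uptake can go ahead. The crude extract won't do, because monoolein would mimic selective tritium uptake.

For the next prep I'll use the old lot or pancreatic PLA2. If I'm stuck with this bottle, I'll try a 5 to 30 minute time course at pH 8.5 with 1 mM orthovanadate, stop by extraction and still purify the LPA.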